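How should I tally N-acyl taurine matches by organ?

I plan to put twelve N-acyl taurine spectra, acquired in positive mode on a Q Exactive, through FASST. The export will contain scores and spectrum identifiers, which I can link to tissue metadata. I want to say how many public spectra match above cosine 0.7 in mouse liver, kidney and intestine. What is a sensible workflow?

Rescore every hit against its raw spectrum before you tally anything. For positive-mode Orbitrap spectra of acyl amides like yours, most FASST hits fail 0.7 on raw data, so counting export rows gives a far larger total. Expect roughly one in twelve to survive, although that figure has little evidence behind it and your own results will give you the actual fraction.

Pass each query and hit's universal spectrum identifiers to the GNPS spectrum resolver, with the same settings as the search. Precursor and fragment search tolerances of 0.02 Da are workable. Retain pairs with a raw cosine above 0.7 and at least three matched ions, and log retrieval failures apart from low scores.

Now add the tissue metadata. Show the original and filtered counts, compare survival by lipid and organ, and see whether your liver, kidney and intestine comparison changes. A rejected hit isn't necessarily a wrong identification, and a retained one could be an isomer. Use the filtered numbers as your result, and call them putative matches.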